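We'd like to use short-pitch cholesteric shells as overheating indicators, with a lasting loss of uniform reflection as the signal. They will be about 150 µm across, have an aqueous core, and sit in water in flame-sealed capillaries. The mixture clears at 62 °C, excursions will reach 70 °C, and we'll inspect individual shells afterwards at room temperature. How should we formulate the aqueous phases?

Drying out would be the usual concern, but your capillaries are sealed. What matters more is that the material must leave its ordered phase and re-enter it before you read it. A coating that protects a liquid in one state may not hold through such a round trip, since its affinity for that liquid can change along the way.

Your coating would ordinarily be 87–89% hydrolyzed polyvinyl alcohol (PVA). Its acetate groups may enter the cleared liquid and be expelled as order returns, leaving bare patches, though this is untested. You could lose the very shells that had something to report.

With 5 wt% of an 80–89% grade, shells can survive heating and then burst within seconds of cooling back into the cholesteric phase. Use 5 wt% of 99+% hydrolyzed PVA (85–124 kg/mol) inside and outside, dissolved at 90–95 °C. This keeps shells intact. It also removes the change in surface alignment just below clearing, which you don't need, since cooling leaves a disordered fan texture that fades only very slowly. The survival evidence comes from one family of mixtures, so take one capillary to 70 °C and back, counting shells before and after.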